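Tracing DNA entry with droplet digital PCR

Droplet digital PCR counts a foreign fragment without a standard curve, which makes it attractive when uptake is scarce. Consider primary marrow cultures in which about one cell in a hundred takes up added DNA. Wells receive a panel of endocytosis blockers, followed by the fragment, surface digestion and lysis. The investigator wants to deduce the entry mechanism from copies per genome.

First establish that each treatment makes far fewer cells leaky than were taking up DNA naturally. Droplets count leaked and endocytosed molecules alike, and digestion cannot be relied on to separate them. Damage to the majority can therefore raise counts tenfold or more while genuine uptake is blocked.

Determine the competent fraction, f, by confocal imaging of protease-stripped cells given fluorescent DNA. Include an impermeant dye during exposure to find the drug-induced leaky fraction, d. The probe brightness of leaky cells divided by that of competent cells gives k. Relative copy number is then roughly r + kd/f, where r is the proportion of uptake that persists. With f = 0.01 and k = 1, holding the error below 0.1 requires d below 0.001.

Lower the dose, replace the drug or sort intact cells until the error is acceptable, and start afresh for each cell type. Infer a mechanism only from repeatable decreases with independent blockers. Because these precautions lack direct validation, compare droplet results with counts of cells containing the probe.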